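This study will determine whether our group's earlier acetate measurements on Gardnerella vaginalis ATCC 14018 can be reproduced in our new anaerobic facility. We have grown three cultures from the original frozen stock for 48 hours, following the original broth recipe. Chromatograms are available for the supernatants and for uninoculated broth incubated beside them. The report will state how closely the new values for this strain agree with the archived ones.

Hastily substituting a more typical isolate would confound strain with facility. Verifying pathways takes priority over type status when a strain represents its species' metabolism: ATCC 14018 carries a premature stop in pyruvate formate-lyase and yields no detectable formate, whereas UPII 315-A and other Gardnerella supply this acid, which a neighboring anaerobe can use. Our question concerns only repeatability in one strain, so we will retain ATCC 14018. We will subtract the broth blanks, average the triplicates, and report the difference from the archived acetate mean with its 95% confidence interval.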